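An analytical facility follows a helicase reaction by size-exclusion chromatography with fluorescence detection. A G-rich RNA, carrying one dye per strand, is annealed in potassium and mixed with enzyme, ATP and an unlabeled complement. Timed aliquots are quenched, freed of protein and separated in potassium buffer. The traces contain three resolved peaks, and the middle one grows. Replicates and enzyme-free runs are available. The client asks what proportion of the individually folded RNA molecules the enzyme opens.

Each labeled strand is in an intramolecular quadruplex, a duplex or a larger assembly such as an intermolecular quadruplex. Call the peak areas M, D and H. Assign them using folded RNA alone, a duplex standard and RNA annealed in lithium. An intermolecular quadruplex should elute earliest and diminish in lithium.

Provided recovery and dye brightness are equal across species, or corrected for, area is proportional to strand number. Dividing by T = M + D + H therefore removes differences in injection and gives strand fractions m, d and h. Any additional RNA peak also belongs in T. For three species,

m + d + h = 1.

Subtracting the same equation at time zero gives

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Product is thus the sum of two losses, and a sum cannot determine its parts. The first bracket can be zero while plenty of duplex forms. In that case even D/(D + M) rises, although no monomer has been consumed. Subtracting an enzyme-free run still leaves two unknown contributions.

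The client's question concerns only the first bracket. Dividing it by the starting fraction gives

U(t) = 1 − m(t)/m(0).

The same reasoning gives 1 − h(t)/h(0) for the intermolecular form.

Accordingly, calculate and plot all fractions for every injection, including time zero and controls. Test across replicates whether m falls, and more so with enzyme. A flat m means no detectable intramolecular unfolding, and calls for an activity check with a two-tetrad quadruplex.

Approximately first-order loss gives f(t) = c + A·exp(−kt). Fit each declining fraction, report its apparent k and initial abundance, and compare its loss and rate with duplex formation.

The derivation does not predict which fold an enzyme prefers. It counts only openings that are captured, and yields net losses if the folds interconvert.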